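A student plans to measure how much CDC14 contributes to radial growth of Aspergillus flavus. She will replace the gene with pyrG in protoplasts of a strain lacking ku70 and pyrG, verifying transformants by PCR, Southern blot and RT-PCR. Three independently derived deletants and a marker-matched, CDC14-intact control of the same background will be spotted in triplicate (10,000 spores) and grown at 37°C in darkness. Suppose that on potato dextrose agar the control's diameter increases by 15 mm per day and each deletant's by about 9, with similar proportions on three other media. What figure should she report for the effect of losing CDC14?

The effect is the fall in growth rate relative to the matched control. The control's diameter increases by 15 mm per day and the deletants' by about 9, so the reduction is (15 − 9)/15, or 40%. Radial rates are half the diameter rates, at 7.5 and about 4.5 mm per day, which gives the same percentage.

Before assigning this to CDC14, it is reasonable to ask whether protoplasting and transformation could have introduced some other mutation that slows growth. That can happen in an individual transformant. Here, however, three independently derived deletants grow at the same reduced rate. For accidental changes to explain this, all three would have had to acquire defects of about the same size separately, which is very unlikely. The absence of ku70 also makes ectopic integration uncommon, and the Southern blot checks for extra copies of the cassette. Unintended changes are therefore not a credible explanation for the result.

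The comparison is also a fair one. The control shares the ku70 background and the restored pyrG marker, so the difference cannot be put down to comparing an auxotroph with a prototroph. Inoculum and incubation conditions are the same, and using the daily increase in diameter separates extension rate from any delay in germination. Similar proportions on three other media show that the defect is not peculiar to potato dextrose agar. For the error estimate, she should average the triplicate spots for each strain and give the variation among the three independent deletants.

She should report that losing CDC14 reduces the radial growth rate by about 40%, from 7.5 to about 4.5 mm per day on potato dextrose agar at 37°C, with similar proportional reductions on the other media.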